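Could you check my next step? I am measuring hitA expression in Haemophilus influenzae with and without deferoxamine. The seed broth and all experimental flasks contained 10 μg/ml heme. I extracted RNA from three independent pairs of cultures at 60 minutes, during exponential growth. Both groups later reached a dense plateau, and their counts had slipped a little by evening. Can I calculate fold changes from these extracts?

Yes, go ahead. A late drop in counts casts doubt on earlier RNA when H. influenzae is being starved of heme, because transcript yields can turn erratic before growth stops. Your cells had ample heme from seed to harvest, and their decline followed an ordinary stationary phase, so the seed culture needs no change.

Run Q-PCR with your usual controls. Subtract gyrA Ct from hitA Ct in each sample, then subtract the untreated difference from the chelated difference to obtain ΔΔCt. Report 2^(−ΔΔCt) with the spread among your three pairs.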